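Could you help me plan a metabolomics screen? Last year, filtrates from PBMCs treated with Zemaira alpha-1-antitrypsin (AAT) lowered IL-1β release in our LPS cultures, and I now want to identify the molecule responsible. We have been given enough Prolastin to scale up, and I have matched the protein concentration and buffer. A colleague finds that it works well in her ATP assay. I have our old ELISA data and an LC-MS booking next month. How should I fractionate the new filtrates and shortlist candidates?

First establish that the new filtrates contain any activity to fractionate. With Prolastin, I would expect roughly none. Suppression tracks AAT's free Cys232 thiol, which is plentiful in Zemaira because its purification includes reduction. Prolastin is thiol-poor, and buffer exchange will not uncap the residue. Your colleague's result does not transfer, since ATP assays favor oxidized AAT.

1. Obtain a known active lot and run a fluorimetric thiol assay on both products after buffer exchange. Divide blank-corrected thiol molarity by protein molarity, taking 4 mg/ml as 77 µM.
2. Locate any difference by alkylating with iodoacetamide, digesting with trypsin and comparing Cys232 peptides. Tell the facility to omit its routine reduction, which would erase the difference.
3. Treat PBMCs with 4 mg/ml AAT for 30 minutes. Omit serum, which supplies its own AAT and antioxidants. Filter at 3 kDa and measure thiols immediately against the active reference, as there is no validated cutoff.
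4. Give fresh PBMCs each filtrate plus 1 µg/ml LPS for six hours, and compare secreted IL-1β within donors. Include untreated-cell, oxidized-AAT and cell-free AAT filtrates. All should be inactive, and activity in the last suggests product carryover.
5. Size the screen from this pilot. If Prolastin is inactive, scale up with thiol-rich material and keep Prolastin as a negative comparator.
6. Separate active and inactive filtrates by the same chromatography, remove the solvent and retest the fractions promptly. Shortlist features that are enriched in active filtrates and follow the activity through separation.

The mediator is unknown. Small thiols are plausible, so limit air exposure and delays. The link to Cys232 rests on few donors and does not prove causation. Chemical oxidation also alters methionines, so test the link by selectively blocking the thiol, and by reducing Prolastin, removing the reductant and checking whether activity appears.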